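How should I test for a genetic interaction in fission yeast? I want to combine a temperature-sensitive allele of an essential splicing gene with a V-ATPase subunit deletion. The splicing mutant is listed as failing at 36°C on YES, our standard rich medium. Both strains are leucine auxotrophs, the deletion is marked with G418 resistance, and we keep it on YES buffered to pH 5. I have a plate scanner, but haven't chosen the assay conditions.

Your two strains come with different media, and comparing them on one plate will take one of them away from the conditions in which it was described. A restrictive temperature is established on a particular recipe, and needn't hold when the recipe changes.

You will probably want buffered plates for the deletion's sake, so the listed 36°C becomes uncertain. If the splicing mutant grew there, you might discard a good strain, or score mutant spores as wild type.

Budding yeast gives grounds for that suspicion. On YEPD buffered to pH 5, the temperature-sensitive mutants glc7-12 and rsp5-1 grow at 37°C, and very poor growth appears when a V-ATPase deletion is added. The mechanism is unknown, so I can't say whether fission yeast will do likewise. Still, those genes encode a phosphatase and a ubiquitin ligase, so having no obvious link to pH is no protection.

First spot wild type and the splicing mutant on buffered and ordinary YES, at 25°C and 36°C. Mutant growth at 36°C only with buffer indicates suppression. If it grows on both, check the strain and incubator.

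Then isolate independent spores at 25°C, and put wild type, both singles and the double on the same buffered plates at both temperatures. With no interaction, the double's fitness relative to wild type should be near the product of the singles' fitnesses. If you do find suppression, keep those plates for the assay, since a growing single mutant lets you see a further defect in the double.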